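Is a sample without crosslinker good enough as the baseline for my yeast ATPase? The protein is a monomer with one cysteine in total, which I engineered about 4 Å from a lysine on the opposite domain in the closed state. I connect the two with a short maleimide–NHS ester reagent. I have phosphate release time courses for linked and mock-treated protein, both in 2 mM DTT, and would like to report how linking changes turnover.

Yes, use the mock-treated protein.

The design that calls for more care has two cysteines about 4 Å apart. Those can oxidize into a disulfide and trap the conformation before any reagent is added, apparently even in 10 mM DTT in some cases. Your pair is a cysteine and a lysine, and the molecule has no second thiol. It cannot make an internal disulfide, so the short distance gives you no reason to raise or titrate the DTT.

The standard workflow applies.

1. Reduce the protein, then desalt it into a buffer free of thiols and primary amines, such as HEPES near pH 7.2. DTT would consume the maleimide, and Tris would compete for the NHS ester.
2. Split the batch promptly. Give one half crosslinker and the other an equal amount of solvent, keeping time and temperature identical.
3. Quench both halves with Tris and DTT, then transfer them into your usual assay buffer with 2 mM DTT.
4. Check on a nonreducing gel that both remain monomeric. Establish the yield and location of the link by peptide mass spectrometry, since NHS esters can also modify other lysines.
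5. Measure protein concentrations again after the buffer exchange, and collect time courses at matched enzyme and ATP concentrations.
6. Subtract a blank without enzyme, fit the early linear portion, and divide each slope by enzyme concentration to obtain turnover.
7. Report linked turnover divided by mock-treated turnover, with the linking yield and the variation among independent preparations.

It is also useful to run the cysteine-free parent with and without reagent. The untreated parent shows whether your substitution changed activity, and the treated parent shows whether lysine modification alone matters. If your existing time courses were collected this way, you can calculate the ratio from them now.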